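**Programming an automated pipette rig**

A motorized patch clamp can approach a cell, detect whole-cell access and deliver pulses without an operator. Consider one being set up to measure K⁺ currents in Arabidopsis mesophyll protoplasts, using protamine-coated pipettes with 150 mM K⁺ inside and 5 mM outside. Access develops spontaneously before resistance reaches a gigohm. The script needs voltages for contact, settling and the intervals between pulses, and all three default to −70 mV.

Enter 0 mV in all three fields. The defaults suit tightly sealed cells, but leaf protoplasts that open early often respond to prolonged negative voltage with a mounting inward current that ends the recording. At zero command, K⁺ channels remain open, yet the current usually subsides and levels off within ten minutes. Program the rig to await that plateau, test resistance and access with small steps, and rest 20–30 seconds between pulses. Short negative pulses are tolerated. Because this practice derives from a single laboratory, supervise the first cells and check their survival.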